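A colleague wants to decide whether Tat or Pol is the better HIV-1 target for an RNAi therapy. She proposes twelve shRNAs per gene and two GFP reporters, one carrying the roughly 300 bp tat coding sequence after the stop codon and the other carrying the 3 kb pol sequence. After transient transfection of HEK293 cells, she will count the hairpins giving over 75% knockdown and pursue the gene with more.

Break the Pol reporter into 425–650 bp pieces before comparing the genes. Each piece should follow the stop codon of a separate GFP construct, and each Pol hairpin should be tested on the piece holding its site. The Tat insert is already short and needs no splitting.

As written, the plan handicaps Pol. Under these conditions most Pol hairpins show less knockdown on a multi-kilobase insert than on about 500 bp, with an average shortfall near 15 percentage points. That is enough to turn many passes into failures, so Tat could win simply through the choice of reporters. A transfection control would leave this bias intact.

With the new constructs, she should measure green relative to an untargeted red reporter at 48 hours, express it against each reporter's empty-vector control, and count hairpins above 75% whose red signal is near normal. Short reporters are a broadly reliable guide to activity on the native transcript, with exceptions. I recommend approving the revised comparison and choosing the gene after the best hairpins from both sets have faced that transcript.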